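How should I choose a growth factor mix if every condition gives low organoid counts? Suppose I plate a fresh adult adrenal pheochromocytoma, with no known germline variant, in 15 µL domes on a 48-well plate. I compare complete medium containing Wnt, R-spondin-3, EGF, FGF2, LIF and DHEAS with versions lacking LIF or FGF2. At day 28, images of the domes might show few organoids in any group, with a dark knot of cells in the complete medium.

The dark knot is the clue. In this complete medium, cells within the dome often contract into a dense cluster, while organoids emerge outside the matrix. Your images could therefore make a productive mix look useless. Omitting a factor may or may not change where growth occurs, so assess every group over the same full area.

1. Reimage each well at 4× out to its walls, covering both the floor and the thickness of the dome.
2. Make separate tallies of organoids outside, organoids inside and clusters. Apply the same minimum size to every medium, and discount aggregates visible in any plating images.
3. Feed two or three times weekly by drawing gently from an unoccupied spot, and check the withdrawn medium for organoids.
4. Continue weekly imaging to first passage, allowing five to nine weeks.
5. Collect the medium and a floor rinse before dissolving the gel, retain the knot too, and rescan.

Choose the mix by total organoids per well at the same time point, with cluster counts shown beside them.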